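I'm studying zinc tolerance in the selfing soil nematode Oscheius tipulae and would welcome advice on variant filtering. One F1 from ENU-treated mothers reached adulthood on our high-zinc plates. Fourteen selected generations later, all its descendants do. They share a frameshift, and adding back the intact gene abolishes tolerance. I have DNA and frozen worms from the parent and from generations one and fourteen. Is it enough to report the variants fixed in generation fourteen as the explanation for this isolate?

Please send generation one for sequencing too, together with the parent. Your founder presumably had just one copy of that frameshift, and the rescue doesn't show that one copy protects. Two recessive losses in a shared pathway can sometimes protect a double heterozygote. Zinc would then fix whichever works alone when homozygous, while a partner that is lethal or sterile when homozygous could drain away. Generation fourteen would look just as yours does.

When filtering, keep heterozygous changes that affect proteins or splicing, including those in essential genes. Allow read fractions well under half, and never discard a call because it is missing later.

Meanwhile, put the frameshift into a clean background. If heterozygotes tolerate zinc as the founder did, it is dominant and explains your isolate. If only homozygotes do, shortlist the early variants by mapping and test each, using edited alleles if RNAi works poorly in your species. We don't know how often partners are lost, so look for double heterozygotes that survive your original zinc concentration while both singles fail. Count large broods, since the effect may be weak, and keep any lethal partner in a balanced, genotyped stock.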